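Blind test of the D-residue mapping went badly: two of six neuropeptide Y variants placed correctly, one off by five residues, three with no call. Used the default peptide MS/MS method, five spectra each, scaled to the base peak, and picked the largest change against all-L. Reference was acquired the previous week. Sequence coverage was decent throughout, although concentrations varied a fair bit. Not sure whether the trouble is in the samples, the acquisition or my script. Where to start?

Start with the acquisition. Five spectra against a week-old reference can easily give variation larger than the epimer effect. Run all-L several times in one session and put those runs, plus last week's, through your script as unknowns. If the differences rival those of your variants, you've been picking noise or drift.

For the rerun, match concentrations (around 1 to 5 µM for infusion) and use a targeted method with a fixed precursor charge, isolation window and ion target. Default methods may select different charge states between samples, and a lower charge can fragment well yet hide the site. With one known central variant, screen the 4+, 5+ and 6+ at normalised energies of about 15 to 30, choosing for epimer contrast rather than coverage. Then collect 30 to 50 spectra in triplicate, interleaving all-L.

Next, fix the scoring. Normalise to summed assigned fragment intensity, excluding the precursor, because base peak scaling passes one peak's variation to everything else. Compare differences or log ratios with replicate scatter, keeping fragment charges separate. Look first for a gain in doubly charged y ions, one or two bonds C-terminal to the D-residue, and report a window of about three residues. Confirm that pattern on your known variant, as it may vary with sequence. Neighbouring cleavages or complementary b ions add support, but needn't change. Check the numbering too: in a 36-mer, b10 pairs with y26.

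Suspect the samples last, checking by LC-MS for mixtures and oxidation. If a variant still won't localise, as can happen with sites towards either terminus, digest it and compare fragment retention times with all-L. Once the settings work, freeze them and repeat the test with freshly blinded samples.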